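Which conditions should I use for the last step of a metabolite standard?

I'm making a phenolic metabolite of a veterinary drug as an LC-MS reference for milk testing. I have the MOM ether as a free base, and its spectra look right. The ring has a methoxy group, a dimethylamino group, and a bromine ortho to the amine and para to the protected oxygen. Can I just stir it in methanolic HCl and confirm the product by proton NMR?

Mixtures with convincing NMR spectra can arise from exactly that treatment. Acid probably protonates the brominated carbon of your very electron-rich ring, allowing chloride to carry off the bromine and form a chlorinating mixture. You can end up with both the debrominated arene and the aryl chloride. The latter has the same aromatic splitting as your standard and may be hard to separate.

Use HBr instead, since the halogen released is then Br₂, which can rebuild your compound. Chill a roughly 0.1 M solution in dry methanol to −60 °C and add 0.30 mL of acetyl bromide per mmol. Go slowly, as HBr formation is exothermic. Give it half an hour cold and around 12 hours at room temperature, check completion, and remove the volatiles under vacuum. That leaves the hydrobromide with no aqueous workup. Keep out chloride and electron-rich scavengers.

This advice rests on little precedent, so test a pinch first. In LC-MS, look for a 3:1 pair 44 units below your ⁷⁹Br ion and a halogen-free ion 78 below. Get the salt's composition by elemental analysis before weighing out calibrants.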